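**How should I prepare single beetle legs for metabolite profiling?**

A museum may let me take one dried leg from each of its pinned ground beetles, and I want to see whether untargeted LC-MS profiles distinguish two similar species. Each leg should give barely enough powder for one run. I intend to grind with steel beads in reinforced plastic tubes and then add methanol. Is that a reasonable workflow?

**Best answer**

What stands out is that you would be putting solvent into the tube you milled in, with almost no sample to spare. For hair, that adds contamination, and the raised blanks can cause real metabolites to be filtered away. This isn't established for insect material. With plenty of powder I would simply transfer it to a clean tube, but you can hardly afford the loss, so run a check that uses no legs.

Mill six tubes with beads alone, at your intended settings. Add methanol directly to three. For the other three, go through the motions of pouring powder into clean tubes, keeping the beads back, and add methanol to the clean tubes. Finish all six identically and compare their feature counts and intensities.

If the blanks extracted in the milled tubes are dirtier, transfer each leg's dry powder to a clean, tared tube without scraping or rinsing, weigh it on a microbalance before adding solvent, and divide intensities by that mass. If they are no dirtier, weigh the legs beforehand and extract in the milling tubes, with matching blanks.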